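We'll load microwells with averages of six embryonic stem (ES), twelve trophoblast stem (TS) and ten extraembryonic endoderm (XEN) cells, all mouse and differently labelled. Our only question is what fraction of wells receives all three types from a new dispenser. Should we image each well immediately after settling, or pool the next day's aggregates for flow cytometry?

Your mixture gives two cell types one surface to contend for, and in such contests increasing the stronger binder can dispossess the weaker. XEN holds ES more tightly than TS does, so ten XEN cells can wrap ES and leave TS outside, where five would allow contact. Labs disagree on this, and anyone studying architecture should check it in their own lines.

To mislead you, however, that rearrangement would have to affect what you score. You are counting which cells arrive, and a well has received TS wherever those cells later sit.

Choose imaging, and keep your numbers. Take a short focal stack of each well in all three channels, then divide the wells containing every label by the total examined. Pooling would discard the well-by-well information you need.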